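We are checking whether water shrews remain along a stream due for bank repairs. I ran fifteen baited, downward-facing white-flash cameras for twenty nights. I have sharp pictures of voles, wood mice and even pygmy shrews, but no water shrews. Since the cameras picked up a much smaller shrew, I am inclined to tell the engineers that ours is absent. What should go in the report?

Your report needs the chance that this survey would have found resident water shrews. Pygmy shrews show that the sensors are sensitive enough, but cannot show that water shrews approach the stations. In Julia Creek dunnarts, similar cameras can yield around a tenth of the box-trap detection rate while readily recording smaller relatives. Experience differs among labs, and your species needs its own check.

1. Run the identical setup on streams known to hold water shrews. Alternate it with another accepted shrew survey method, taking the camera bait away during those sessions.
2. For each method, divide independent water shrew detections by working device-nights to obtain p. Separate camera events by at least ten minutes.
3. If every camera worked throughout, calculate P = 1 − (1 − p)^300. You need p near 0.01 for P to reach 95%.
4. Repeat with the Poisson confidence limits on the reference count, and with doubtful images included. A sparser population on your stream would be harder to find than this suggests.

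If P is low, tell the engineers that presence is unresolved, and resurvey with the stronger method.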